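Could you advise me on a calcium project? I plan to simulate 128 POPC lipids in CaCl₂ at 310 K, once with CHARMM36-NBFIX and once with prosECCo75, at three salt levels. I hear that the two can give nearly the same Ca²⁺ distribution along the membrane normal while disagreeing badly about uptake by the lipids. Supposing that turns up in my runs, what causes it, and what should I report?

Expect it to turn up: on POPC, NBFIX binds far fewer calcium ions despite a similar density profile. The cause is unsettled. NBFIX does deplete interfacial calcium, and a slight depletion might remove many contacts, but that link is unproven, as is the idea that ions stay hydrated at the same depth.

You can measure binding without settling this. Count ions within 0.325 nm of any phosphate or carbonyl oxygen, average over frames and divide by 128. Report that value against the concentration far from the bilayer, and rank the models by it.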